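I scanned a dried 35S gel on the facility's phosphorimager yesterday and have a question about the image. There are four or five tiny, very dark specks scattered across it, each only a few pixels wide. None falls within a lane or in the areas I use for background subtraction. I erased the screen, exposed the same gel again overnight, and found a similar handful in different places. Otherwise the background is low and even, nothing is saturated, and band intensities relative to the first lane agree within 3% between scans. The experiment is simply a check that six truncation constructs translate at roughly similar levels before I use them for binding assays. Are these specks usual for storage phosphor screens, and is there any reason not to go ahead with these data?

Yes, a few specks like these are usual, and there is no reason not to go ahead. Tiny, intense spots that move between exposures generally come from cosmic rays, natural background radiation or occasional scanner noise. Contamination fixed in the gel or a defect in the screen would recur in the same place. Yours miss both the lanes and the background regions, and agreement within 3% is more than enough for this check.

Use either scan as it is. If a speck ever lands on a band you need to measure, just re-expose the gel.

When setting up the binding assays, remember that 35S signal depends on methionine content, so a short truncation can look faint at the same molar concentration. Divide each band's intensity by that construct's number of methionines (counting cysteines too if you used a mixed label) before matching inputs. Then run a 5 to 10% input lane for each construct and express binding as a percentage of its own input.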